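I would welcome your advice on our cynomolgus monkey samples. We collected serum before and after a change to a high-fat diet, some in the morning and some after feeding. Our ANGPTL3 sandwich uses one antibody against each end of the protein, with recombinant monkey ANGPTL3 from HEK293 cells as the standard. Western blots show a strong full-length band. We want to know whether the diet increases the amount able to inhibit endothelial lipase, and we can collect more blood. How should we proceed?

You need to measure trimers, because inhibition depends on trimerisation. Cultured cells secrete mostly trimers, but human serum appears to hold mostly full-length monomer. Your sandwich counts both, and a denaturing blot cannot tell them apart. If monkeys resemble humans, expect to overstate the active pool more than twofold. The human evidence is limited, so let steps 4 to 6 establish what holds in your animals.

1. Collect serum after a consistent fast. In humans, meals raise ANGPTL3/8 and slightly lower trimers.
2. Choose a monoclonal that recognises the monkey N-terminal domain, which stays trimeric and active after cleavage. Biotinylate one portion for capture and label another for detection. A captured monomer has no second copy of the epitope, so only oligomers register.
3. Check your wild-type standard by mass photometry or blue native PAGE. For intact trimers of about 190 kDa, nM equals ng/mL divided by 190.
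4. Separate pooled serum on Superdex 200 and assay the fractions for trimer, total ANGPTL3 and ANGPTL3/8. Look for one early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay.
5. Repeat with separate spikes of wild type and a trimerisation-defective mutant, such as human L124A if your antibodies bind it. Wild type should raise the trimer peak. The mutant should raise the second total peak while barely affecting the trimer signal.
6. Confirm the monomer by immunoprecipitation and blue native PAGE. Column markers can mislead because serum monomer elutes early, probably bound to another protein.
7. Test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge your antibodies. Correct for cross-reactivity or change clones.
8. Compare trimer concentrations between diets. Also report total, ANGPTL3/8 and the trimer-to-total ratio in matching units, since diet could shift that ratio.

The assay also counts larger oligomers, and its values are not validated predictors of percentage inhibition in vivo.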